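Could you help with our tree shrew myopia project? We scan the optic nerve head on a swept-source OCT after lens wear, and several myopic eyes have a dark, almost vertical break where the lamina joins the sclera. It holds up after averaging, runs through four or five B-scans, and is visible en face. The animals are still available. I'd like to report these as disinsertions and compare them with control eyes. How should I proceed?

First find out whether those breaks remain in polarization-independent images. Conventional OCT sees only the polarization matching its reference beam, and birefringent scleral collagen can alter the light enough to make an intact insertion look black. That artifact would pass every check you describe.

1. Ask the manufacturer whether your system records two orthogonal polarization channels. Being swept-source does not tell you. If your images are already polarization-independent, this concern does not apply.
2. Otherwise, take dense volumes of the suspect eyes, including any flagged controls, using polarization-diversity detection. Balance the reference powers and save both complex signals, E1 and E2.
3. Build two images from each acquisition. The dependent image, |E1 + E2|², imitates a conventional scan. The independent image, |E1|² + |E2|², removes the artifact.
4. If shadows hide the lamina, convert both to attenuation with μ = ln(1 + I/S)/(2Δ). I is the pixel's linear intensity, S is the intensity summed beneath it, and Δ is axial pixel spacing. This will not itself correct birefringence.
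5. Track down your original break in the dependent image first. Otherwise, landing on the wrong slice could look like a disappearance.
6. Open exactly that slice in the independent image. This is the deciding step. Discard breaks that fill in, and treat persistent ones as supported defects once you have excluded shadows.
7. Verify each decision on the two en face images, then compare your groups.

If you cannot get access to such a system, name your device and write, "Peripheral laminar gaps suggested focal defects, although birefringence artifact could not be excluded." Keep them separate from central holes, which this artifact has not been shown to mimic, and rerun the comparison with some marginal gaps counted as normal.

Limited human evidence suggests that most defects persist. It establishes neither myopia as a risk factor for the artifact nor a rate for your species or scanner, so rely on your own paired images.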